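A hasty reader of a maize labelling curve would call all the malate that acquires carbon-13 photosynthetic. That can overstate the active pool, probably because other malate slowly takes up label too. In general, detecting a molecule does not establish which pool it came from.

**Worked case.**

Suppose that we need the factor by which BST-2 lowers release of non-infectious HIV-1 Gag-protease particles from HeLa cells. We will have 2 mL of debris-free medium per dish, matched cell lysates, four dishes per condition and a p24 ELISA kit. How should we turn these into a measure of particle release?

Again one molecule can occupy several pools, and counting them together most exaggerates a small one. Particle capsid corresponds to active malate, and free capsid to the slower pool. Since tethering probably spares free capsid, assaying the medium directly could make restriction seem modest. Leaf pools are distinguished by labelling speed, but ours can be separated physically.

Under restriction, most p24 may fail to pellet, so treat the medium ratio as a probable minimum. Not every lab finds this, so test it. Keep an input aliquot, spin equal volumes at 23,000 g for three hours, and verify that pellet plus supernatant equals input. For illustration, if 80% pellets without BST-2 and 16% with it, sixfold in medium becomes 6 × 80/16, or thirtyfold. Report your own pellet ratio, corrected for Gag in the lysates.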